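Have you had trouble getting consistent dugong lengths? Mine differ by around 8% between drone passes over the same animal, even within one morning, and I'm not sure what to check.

A spread like that is a common problem, and my first suspect is the dugong's posture and depth, followed by altitude error. I'd check these in order:

- An arched back or lowered tail shortens the animal, and submerged edges are hard to see. Keep only straight, level animals at the surface, measure snout to fluke notch, and take the median of three to five frames.
- Barometric height can drift by a metre or two, and each metre at 30 m changes length by about 3%. Use a laser altimeter if possible. Otherwise, add your launch height above the water and check for drift on landing.
- Oblique views and lens distortion change the scale. Point the camera straight down, fix the zoom and keep the animal in the central third of the frame.

To separate them, fly five passes over a floating 2 to 3 m pole at your usual height. If the pole repeats within about 2%, look to posture or marking, and measure one dugong image several times blind to see which. If the pole varies between passes even when centred, suspect height. Even a laser may be off by tens of centimetres over water, which matters less higher up, so if you fly low, retry at about 40 m, provided your lens still shows the fluke notch. If the pole changes only near the edges, correct for the lens.

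For existing footage, grade the frames before looking at their lengths. Where none is good, report a size class.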